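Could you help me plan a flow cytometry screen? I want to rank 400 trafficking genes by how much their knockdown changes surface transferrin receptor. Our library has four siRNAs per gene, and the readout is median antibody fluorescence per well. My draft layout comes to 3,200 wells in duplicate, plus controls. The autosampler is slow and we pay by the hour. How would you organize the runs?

I would cut this to 800 wells by mixing each gene's four siRNAs equally, at 20 nM total, and transfecting on two separate days. A pool can rank genes as reproducibly as the mean of its members, probably because each sequence's off-target effects are diluted while all four attack the intended transcript. Your extra cytometer hours may buy nothing.

Take y as log2 fluorescence and calculate z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells, assuming most genes do little. Rank by the mean of the two z values.

If the runs agree, skip a third and test your leaders with new sequences, one per well. Repeating a pool also repeats its off-target effects.

Support for pooling is narrow, and some labs favor singles, so try a subset both ways with equal replication. Correlate each format with averaged scores from another vendor's independent siRNAs, and bootstrap over genes to judge the difference. Expect low correlations, and stay with pools unless singles clearly win.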